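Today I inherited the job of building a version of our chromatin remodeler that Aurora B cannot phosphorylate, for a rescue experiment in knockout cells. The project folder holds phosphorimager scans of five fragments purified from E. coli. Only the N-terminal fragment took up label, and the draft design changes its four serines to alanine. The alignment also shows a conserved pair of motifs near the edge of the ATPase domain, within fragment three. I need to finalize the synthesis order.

What would this mutant have to show? If it rescues, we will say that Aurora B phosphorylation is dispensable. That only follows if I have removed the relevant sites, so the whole design leans on the empty lane for fragment three.

That lane is weak support. A slab of ATPase domain made in bacteria could be misfolded, with its motifs out of reach, while a smaller piece would label readily. I don't know how likely that is, and the bright N-terminus cannot tell me. The order will have to wait for a test.

I'll start by checking the whole alignment for other conserved clusters. Each one in or next to a fold gets two constructs, a longer one and an internal one of about 120 residues. I'll cut through the domain where needed, aiming for loops and leaving margins around the motifs. I'll log solubility as I purify, without mistaking an intact band for folded protein.

Next come replicate assays with Aurora B and INCENP, controlled with dead kinase, tag alone, and substrate omitted. My measure will be counts above background per mole. One reliably kinase-dependent fragment is enough to retain its region. Another blank means shorter pieces or shifted boundaries, and labeling by some other kinase would not excuse me from that. Only failure of short, soluble pieces lets me leave a region out, and then tentatively, since they might lack a remote docking site. Folded, active full-length remodeler would spare me much of this, but we have none.

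If the ATPase pair labels, even modestly, it joins the design. I'll pin down the residues by mass spectrometry and look for them in protein from mitotic cells, in case trimming created artificial access. Then I'll order alanine and glutamate versions for each region, plus the combined alanine mutant. Should neither ATPase version rescue, I must report both possible readings: disrupted phosphorylation cycling or a broken fold.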